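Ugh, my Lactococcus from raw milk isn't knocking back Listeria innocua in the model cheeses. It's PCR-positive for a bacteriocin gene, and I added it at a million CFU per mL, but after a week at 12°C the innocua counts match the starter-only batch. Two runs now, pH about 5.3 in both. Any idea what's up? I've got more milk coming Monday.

Most likely your isolate isn't making enough active bacteriocin, or makes one that doesn't touch Listeria. A PCR hit doesn't guarantee a working operon, and lactococcins A and B, for example, mainly kill other lactococci. Sequence the amplicon if you don't know which you have.

Before Monday, grow it overnight at 30°C in M17 with glucose and in milk. Adjust the supernatants to pH 6.5, filter them, and put 50 to 100 µL into wells in a lawn of your innocua. Include a proteinase K treated sample, nisin as a positive control, and a second lawn of your starter. Also overlay some producer colonies with innocua, which catches weaker activity.

- If only the nisin control inhibits innocua, change strains, because adding more cells is unlikely to help.
- If broth works but milk doesn't, the isolate may grow poorly in milk, as many wild lactococci lack the proteinase or lactose genes. Try adding 0.2% yeast extract and 0.5% glucose.
- If both work, it's probably being outgrown by the starter or getting too little warm growth. Pregrow it in milk, add about ten million CFU per mL, and allow several hours near 30°C, since most production happens during growth.
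- If it grows well in the cheese and still does nothing, the bacteriocin may be bound or degraded. Test a dilute acid extract of the curd against one from the control.

On Monday, I'd run starter alone, starter plus the higher inoculum, and a positive control with a known nisin producer or commercial nisin. Keep innocua at about 1,000 to 10,000 CFU per mL, since a heavy challenge can swamp a modest effect. Count at 0, 6 and 24 hours, then days 3 and 7, because an early kill followed by regrowth can be invisible after a week. Track pH in each batch too, as nisin can slow a sensitive starter.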